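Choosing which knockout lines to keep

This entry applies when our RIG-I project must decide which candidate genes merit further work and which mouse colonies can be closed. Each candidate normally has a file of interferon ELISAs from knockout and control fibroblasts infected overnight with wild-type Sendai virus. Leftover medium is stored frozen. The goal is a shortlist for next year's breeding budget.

The customary shortcut is to drop every line with normal interferon. That risks discarding real contributors, because wild-type Sendai can hide partial defects despite vigorous induction.

1. Retest apparently normal lines with other stimuli before closing any colony. This matters most. Include established C- or V-deficient Sendai beside wild-type, Newcastle disease virus as an unrelated trigger, and transfected in vitro-transcribed double-stranded RNA to exclude viral proteins.
2. Assay the leftover medium for IL-6, because NF-κB can fail while interferon holds up. Confirm any shortfall with IκBα transcripts.
3. Track non-α4 IFNα transcripts and secreted IFNα as well as IRF3 dimers, since IRF7 can be affected separately. Sample early, because transcript differences can reverse by 24 hours.
4. Re-express the gene under a stimulus that revealed a defect, to exclude unrelated differences between lines.
5. Shortlist lines with rescuable defects. Give lower priority to those normal across stimuli and branches, remembering that redundancy is possible.

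This masking is known from one adaptor in mouse fibroblasts, so only retesting will show whether your shortlist changes.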